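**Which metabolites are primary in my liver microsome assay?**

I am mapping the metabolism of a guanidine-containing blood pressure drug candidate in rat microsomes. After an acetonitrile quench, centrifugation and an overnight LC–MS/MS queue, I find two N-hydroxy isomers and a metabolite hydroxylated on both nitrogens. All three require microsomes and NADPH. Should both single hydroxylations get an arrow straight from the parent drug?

**Best answer**

Those data do not settle it. Dihydroxyguanidines can be labile, and losing either hydroxyl would give one of your isomers. That isomer would still require microsomes and NADPH, because its precursor does. Support for this reversion comes from limited work on arginine, so test your own compound.

Prepare fresh incubations and analyze each supernatant after an equally short wait, using standards to verify isomer-specific fragments. Then comes the key experiment: age those same supernatants at room temperature, remeasuring against an internal standard after hours, a day and a week. An isomer that gains while the dihydroxy metabolite (D) fades is being formed without enzyme.

To size the effect, fit calibrated concentrations to D(t) = D₀exp(−kt). With f as isomer gained over D lost, decay supplies about f·k·∫D dt during incubation and handling. Treat that as rough, since acetonitrile may alter the rate.

Finally, incubate each isomer separately to see which yields D, and sample the first minutes. Call an isomer primary if it precedes D or clearly exceeds what decay could supply.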